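Faint antibody staining of a plant cell wall is easily read as a scarce target. Yet high-salt washes can make certain antibodies label poorly, probably by loosening their grip on wall sugars, however much target is present.

Similarly, sorbitol used to set osmolarity around isolated lymphatic vessels slows their contractions in its own right, possibly through metabolism, so even the control is depressed. In each case an abundant background ingredient takes an unintended part.

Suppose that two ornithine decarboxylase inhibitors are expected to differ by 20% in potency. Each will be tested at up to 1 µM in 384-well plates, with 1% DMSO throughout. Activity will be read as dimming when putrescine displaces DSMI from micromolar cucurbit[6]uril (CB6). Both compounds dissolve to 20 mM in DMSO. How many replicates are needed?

Before counting wells, examine any component present in enormous excess, since abundance magnifies weak interactions. Here 140 mM DMSO corresponds to the salt or sorbitol, and dye binding is what suffers. Differences would sink into noise, making the inhibitors seem equivalent.

DMSO competes for the CB6 cavity and halves the signal near 0.056%. About a tenth survives at 0.5% and a twentieth at 1%, a loss that vehicle matching cannot repair. Prepare 20 mM stocks, which deliver 1 µM at 0.005% DMSO, and hold that level across all doses. Check that enzyme-free vehicle wells are nearly as bright as solvent-free ones. Then run a pilot, and calculate replicates from its scatter.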